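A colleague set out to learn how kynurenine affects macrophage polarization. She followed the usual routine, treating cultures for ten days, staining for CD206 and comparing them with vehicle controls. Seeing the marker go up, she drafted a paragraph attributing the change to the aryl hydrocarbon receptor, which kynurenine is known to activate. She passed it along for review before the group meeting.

Repeat the experiment with kynurenine breakdown blocked, and ask whether quinolinate still raises CD206. Over ten days, macrophages make quinolinate from kynurenine, so the draft may credit the wrong molecule. Run vehicle and equal concentrations of each metabolite in normal and kynureninase-knockout cells, confirming by mass spectrometry that the knockout lowers quinolinate. If only kynurenine loses activity, conversion is required. Then test the likely, though provisional, route through NMDA receptors, Foxo1 and PPARγ. If kynurenine remains active, consider direct signaling or another branch. Until then, leave the receptor unnamed.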